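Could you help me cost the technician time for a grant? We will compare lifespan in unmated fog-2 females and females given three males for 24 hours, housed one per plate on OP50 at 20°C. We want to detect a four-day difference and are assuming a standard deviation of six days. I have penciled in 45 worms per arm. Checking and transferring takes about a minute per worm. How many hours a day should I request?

Request about four hours a day at the peak, plus setup time, because you need over twice as many worms as you have listed.

1. Work out the deaths required. For 80% power at two-sided 5% significance, use 16 × (standard deviation/difference)². Yours is 16 × (6/4)², or 36 age-related deaths per arm.

2. Allow for exclusions, which drive this budget. Unmated females seldom desiccate on the wall, but more than half can rupture at the vulva. Mated females hardly ever rupture, but even a 24-hour mating leads to internal hatching in about half, because reproduction outlasts reliable egg laying. Expect 40–45% of each arm to die of age. Your 45 worms would supply only 18–20 such deaths. Dividing 36 by the retention gives 80–90 per arm, or about 110 if you cautiously assume 0.33.

3. Cover failed matings separately. If you provisionally assume that seven crosses in ten succeed, you need about 130 crosses to obtain 90 mated females. Confirm success by looking for progeny.

4. Convert worms to hours. Scoring 90 virgins and 130 crosses takes 220 minutes, falling to three hours once the failures are discarded and declining further as animals die.

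5. Fund a pilot. Experience elsewhere is mixed, and diet, temperature, handling and sperm supply may shift the losses. Define rupture in advance as extrusion of the intestine through the vulva, record the day and cause of each loss, and continue until all animals are dead so that late ruptures are included. Then revise the numbers above.

6. Reserve time for analysis. Tabulate exclusions by arm and cause, since matching totals can conceal very different selection. Describe the retained animals' lifespans as conditional on avoiding rupture and hatching. Censoring those events may also introduce bias, so run the comparison again with both scored as deaths.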